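How often does a targeted change hit only its target? I've been reading about a secretory protein whose export motif is disabled with acidic residues. In cell-free translation, it also loses a neighbouring sugar chain, possibly because the attaching enzyme recognises the intact site less well. Any defect could be wrongly pinned on the motif.

Then there is TKS5, a scaffold recruited to endosomes. A double mutation aimed at lipid binding abolishes recruitment, but mostly because one substitution disrupts association with a partner protein. In both cases, an unnoticed second loss can enlarge the apparent importance of the first.

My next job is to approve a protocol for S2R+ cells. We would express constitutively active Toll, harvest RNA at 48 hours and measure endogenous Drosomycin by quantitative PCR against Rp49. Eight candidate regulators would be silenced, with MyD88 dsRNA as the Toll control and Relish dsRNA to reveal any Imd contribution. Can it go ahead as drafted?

Here too, a tool is assumed selective without a test of what it should leave working, and a shared component would take two functions down at once. Imd signalling matches the export motif or lipid binding, while Toll-driven transcription matches the sugar or the partner. A fall with Relish dsRNA could persuade me that Imd was active and that real Toll regulators were unassignable. Unlike the TKS5 mutation, a knockdown can't be split into halves, so I need another target.

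Spätzle-stimulated S2 cells can require Relish as well as Dorsal for Drosomycin reporter activity, with upstream Imd components dispensable. The evidence is mixed, and my cells, stimulus and readout differ, so I can only suspect it here. I'll first compare Relish, Dorsal, MyD88, Imd and Kenny knockdowns. I'll also confirm that the last two suppress Attacin A induction by heat-killed E. coli, and use those to judge Imd involvement.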